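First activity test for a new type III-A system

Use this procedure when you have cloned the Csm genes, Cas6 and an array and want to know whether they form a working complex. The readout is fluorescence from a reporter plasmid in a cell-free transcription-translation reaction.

1. Choose several targets early in the reporter RNA, since late sites can conceal activity.
2. **Start all plasmids together.** Making the effector first aids Cascade but can eliminate Csm repression.
3. Incubate for 16 hours at 29°C. Divide blank-subtracted targeting signal by blank-subtracted nontargeting signal to find the fraction of expression remaining.
4. Record negatives as inconclusive, because another early guide may succeed.
5. Delay the reporter only after testing a proven guide on both schedules, each with a nontargeting control. These recommendations are provisional, and your system may differ.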